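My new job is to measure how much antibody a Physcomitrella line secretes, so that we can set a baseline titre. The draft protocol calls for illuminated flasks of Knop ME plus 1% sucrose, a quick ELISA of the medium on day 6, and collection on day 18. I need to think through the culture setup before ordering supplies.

Sugar can cost moss most of its measurable product. In tissue from one actin5 line, sucrose erases the signal by weeks two to three, although week one looks normal. That isn't established for secreted antibody, but it means day 6 cannot vouch for day 18.

I'll start three flasks with sucrose and three without from a shared inoculum, light them alike, and compare titre times volume on day 18. Sucrose must come out ahead, then stay ahead for another passage. Failing that, I'll set our baseline in sugar-free medium.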